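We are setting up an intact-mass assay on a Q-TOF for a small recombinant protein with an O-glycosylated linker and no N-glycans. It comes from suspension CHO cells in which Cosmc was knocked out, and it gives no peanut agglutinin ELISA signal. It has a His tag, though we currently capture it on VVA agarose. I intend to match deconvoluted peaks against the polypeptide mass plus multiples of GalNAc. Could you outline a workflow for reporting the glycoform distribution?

Your mass table needs to allow galactose as well. Removing Cosmc takes away a folding helper while leaving the core 1 synthase gene in place. Expect mainly Tn, with the possibility of some Gal-GalNAc that a mass spectrometer sees and the ELISA misses. A GalNAc-only table would omit those molecules and exaggerate uniformity.

First, confirm that Cosmc is the only relevant edit. If your specification demands no core 1, move production to a C1galt1 knockout and analyze that product too.

Second, purify fresh supernatant through the His tag. VVA favors Tn and may distort the distribution before you measure it. Jacalin is an alternative that recognizes both glycans.

Third, and above all, build the table from this expression:

M = polypeptide mass + a × 203.0794 + b × 365.1322 Da.

Here a counts HexNAc and b counts Hex1HexNAc1. Include every combination with a + b up to the number of possible sites. These increments are monoisotopic, so use 203.19 and 365.33 if your deconvolution reports average masses.

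Fourth, digest an aliquot for MS/MS and search it with both glycans variable on Ser/Thr. If material that has not been desialylated yields m/z 274.092 or 292.103, extend the search and table by 291.0954 Da per NeuAc (291.26 average).

Fifth, use that digest to test suspected core 1, since an intact hexose shift could also be glycation. You want glycopeptides 162.0528 Da above their all-Tn partners that produce m/z 366.140. Obtain electron-transfer data for positions, because core 1 with a separate Tn is isomeric with galactosylated core 3. Leave unsupported positions ambiguous.

Finally, revisit both datasets for unassigned hexose spacings. Describe the distribution as approximate, since glycoforms do not ionize equally.

Experience with residual core 1 is inconsistent between groups, and your CHO clone may show none. The tag-purified sample is your way to find out.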